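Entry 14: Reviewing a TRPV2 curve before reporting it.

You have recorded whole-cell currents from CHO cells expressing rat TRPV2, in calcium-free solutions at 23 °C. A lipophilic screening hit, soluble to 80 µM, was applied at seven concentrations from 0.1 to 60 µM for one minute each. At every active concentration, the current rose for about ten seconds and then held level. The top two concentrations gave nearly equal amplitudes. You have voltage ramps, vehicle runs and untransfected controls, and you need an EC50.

A rushed diagnosis would reject this curve as an underestimate simply because it pairs rat TRPV2 with a greasy compound at room temperature. That concern applies when a weak agonist, capped by its solubility, produces currents that are still creeping upward when the application ends. Such compounds call for one agonist-free heat ramp to about 60 °C, followed by recording at 42 °C.

Your currents settled in about ten seconds and stayed there for the rest of the minute. They are already steady-state responses, so analyze them in the ordinary way.

1. Inspect the seal and series resistance throughout each recording. Exclude cells in which either changed substantially, since leak and voltage error both distort amplitudes.
2. Read the current at −100 and +100 mV from each voltage ramp, and plot both against time.
3. Average several sweeps from the flat end of each application. Subtract the baseline recorded at 23 °C before the first addition.
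4. Examine the vehicle runs for drift, and confirm that untransfected cells lack the response.
5. For each cell, fit I = Imax/[1 + (EC50/c)^h], with c as concentration, Imax as the maximal current and h as the Hill coefficient. Treat the two voltages separately, because apparent potency can depend on voltage.
6. Confirm that the fitted maximum lies near the measured top responses. The agreement between your two highest concentrations indicates that the curve saturates within the soluble range.
7. Report the EC50 with its spread across cells, the voltage and the temperature.

No repeat with heating is needed. It would strain the seals, limit you to one cell per coverslip, and yield a value for sensitized channels under different conditions. Revisit that decision only if a later compound fails to settle during its applications.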